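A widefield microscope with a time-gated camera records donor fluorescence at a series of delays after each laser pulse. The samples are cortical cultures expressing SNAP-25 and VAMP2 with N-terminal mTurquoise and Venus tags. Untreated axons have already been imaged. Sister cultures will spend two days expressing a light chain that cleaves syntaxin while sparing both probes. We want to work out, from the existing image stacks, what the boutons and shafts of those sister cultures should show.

Each gate collects light from two donor populations. Donors beside an acceptor decay in about 0.5 ns, and the rest in about 3.5 ns. Nothing in this process requires a third SNARE or a complex capable of fusion.

First, fit the stack with two exponentials, allowing for gate width and instrument response. With pulse interval T, leftover fluorescence from earlier pulses inflates each amplitude by 1/[1 − exp(−T/τ)]. Unless the model includes this, multiply each amplitude by 1 − exp(−T/τ). The bound fraction is then A1 = fast/(fast + slow). Because it rises roughly linearly with acceptor, compare near-endogenous levels calibrated by immunostaining.

Second, divide the bound donors by origin. Fusion leaves cis complexes, C, which spread along the axon. Boutons also hold a local pool, B, attributed to trans complexes. If C has equilibrated and the reference shaft has no docked vesicles, then:

A1(shaft) ≈ C

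A1(bouton) ≈ C + B

B ≈ A1(bouton) − A1(shaft)

Third, check this split with C-terminally tagged syntaxin and VAMP2. They report only C, so they should read alike in both regions, and total minus cis should match B.

Fourth, apply the cleavage. Two days without fusion take C almost to zero. Setting B to zero as well is the costly mistake, because SNAP-25 and VAMP2 remain associated in boutons without intact syntaxin. Therefore:

A1(silenced shaft) ≈ background

A1(silenced bouton) ≈ B, or slightly more

Expect hotspots of roughly 10–15% bound, which indicate neither zero binding nor readiness to release.

Finally, verify cleavage by syntaxin immunostaining and loss of shaft signal, and exclude crowding with a homotypic pair, which should barely bind. The persistence of B is empirical. Binary complexes promoted by the active zone probably explain it, although tethering could contribute, so measure its size locally. The prediction excludes acute block and cleavage of either labelled protein.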